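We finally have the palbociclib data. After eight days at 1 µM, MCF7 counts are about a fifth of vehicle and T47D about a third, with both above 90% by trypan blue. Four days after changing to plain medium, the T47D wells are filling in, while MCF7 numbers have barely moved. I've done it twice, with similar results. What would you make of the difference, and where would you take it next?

My best bet is that MCF7 has entered a durable, senescence-like arrest while T47D mostly paused. That fits their p53 status: MCF7 is wild type and can sustain arrest through p21, whereas T47D is mutant. However, MCF7 may just recover slowly or retain more drug, and trypan blue can't distinguish these.

- Wash three times, replate equal numbers, and count colonies at 14 to 21 days. Include three-day exposures to test whether duration matters.
- Run 24-hour EdU pulses on days 1, 4 and 7 after washout. Rising labelling suggests delayed recovery. Check T47D for micronuclei, since restarting doesn't guarantee survival.
- Blot for p21, phospho-Rb and lamin B1. Beta-galactosidase alone can mislead because palbociclib expands lysosomes.

If MCF7 stays arrested, test whether p53 knockdown restores regrowth.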